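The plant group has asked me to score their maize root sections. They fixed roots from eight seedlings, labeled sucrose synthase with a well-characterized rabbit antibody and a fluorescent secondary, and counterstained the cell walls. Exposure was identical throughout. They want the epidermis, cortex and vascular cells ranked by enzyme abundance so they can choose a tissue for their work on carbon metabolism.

These images arise from antibody binding to whichever epitopes remain accessible after fixation. That fraction might differ between tissues, so even a perfectly specific antibody could rank them wrongly in every seedling. How often this happens is unknown, so I will check our roots. I will request a co-stain with an antibody from a different host against another part of the same isoform, then rank the tissues with each, using identical wall outlines. I need matching orders, with discrepancies much smaller than the tissue differences. Failing that, I can report only labeling intensity, pending an antibody-free measurement.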